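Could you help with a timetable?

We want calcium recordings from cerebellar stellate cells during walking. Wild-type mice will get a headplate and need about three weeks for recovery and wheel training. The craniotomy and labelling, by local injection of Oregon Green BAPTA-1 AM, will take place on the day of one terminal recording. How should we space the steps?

Bone regrowth is the usual concern over three weeks, but your craniotomy will be fresh. The wait also resembles plans in which cells are exposed beyond their tolerance, and injury masquerades as biology. Streptozotocin does this through dose, killing whole pancreatic islets just above the concentration that selects one cell type.

With AAV-hSyn-D3cpv, time is the danger. These interneurons are ready by days 3–4 and usable only until about day 6, or day 12 with mannitol, which forces an early schedule.

That requires a vector in the tissue during the wait, and your cells contain neither vector nor indicator then. Allow a week for recovery and two for training. On the final day, load the dye, wait about an hour, and record once the mouse is fully awake.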